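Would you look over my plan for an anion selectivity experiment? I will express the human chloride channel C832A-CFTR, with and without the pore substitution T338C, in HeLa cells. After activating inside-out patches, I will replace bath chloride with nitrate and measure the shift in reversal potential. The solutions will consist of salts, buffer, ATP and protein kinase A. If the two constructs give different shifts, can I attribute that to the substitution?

Yes, you can. Attribution becomes difficult when cysteine-modifying reagents are applied, because in HeLa patches MTSET boosts C832A-CFTR itself and MTSES inhibits it. That finding varies among labs, so people using those compounds should test their own parent construct. Your solutions contain no such compound, which leaves nothing of that kind to control for.

Record both constructs under matching conditions, subtract leak and correct for liquid junction potentials. Convert each shift to a nitrate-to-chloride permeability ratio with the Goldman-Hodgkin-Katz equation, and report a reproducible difference as the effect of T338C.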